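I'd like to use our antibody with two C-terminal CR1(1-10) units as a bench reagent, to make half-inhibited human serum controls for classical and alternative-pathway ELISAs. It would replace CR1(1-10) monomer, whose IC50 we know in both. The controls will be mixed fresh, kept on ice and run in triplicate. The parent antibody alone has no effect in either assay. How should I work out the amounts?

Interference from the antibody portion would be most people's concern, but your inactive parent antibody answers that.

The difficulty lies in converting a dose of single units into a dose of paired ones. Pairing can give disproportionate strength on a surface thick with targets, because each attached unit keeps its companion close to another site. No single exchange rate need hold across assays with different surfaces.

Alternative-pathway activation lays down just such a surface of C3b. Using half the monomer's molarity would put that control at roughly three to six times its IC50. It would read well below the midpoint, and you might blame weak serum or lose the ability to see drift.

Per mole, these fusions have about 6 to 12 times the monomer's potency in the alternative pathway, probably owing to two-armed binding to C3b. They have no comparable bonus in the classical pathway. Convert the doses separately, starting at a sixth to a twelfth of the monomer's molar IC50 for the alternative control, and at half for the classical control. Titrate around each estimate at your working serum dilution, and adopt the concentration that gives half the uninhibited signal in that assay.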